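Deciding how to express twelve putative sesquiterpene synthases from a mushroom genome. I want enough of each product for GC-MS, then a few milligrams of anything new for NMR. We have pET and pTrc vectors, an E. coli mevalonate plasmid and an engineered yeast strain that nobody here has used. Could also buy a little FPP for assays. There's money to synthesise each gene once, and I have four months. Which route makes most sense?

I'd use E. coli with the mevalonate plasmid and pET in a DE3 host, since one construct serves for both screening and scale-up, and pTrc can make too little synthase to keep up with the FPP supply. Check plasmid compatibility and that FPP synthase is included.

- Before ordering codon-optimised genes, check intron predictions and catalytic motifs against characterised homologues, as bad gene models commonly sink fungal synthases. Add flanking sites for subcloning.
- Screen 10 mL cultures at 20 to 25 °C with 0.1 mM IPTG, sampling by headspace SPME or dodecane overlay, alongside an empty-vector control.
- By month three, grow 1 to 3 L of anything new, capturing on XAD resin and eluting with pentane, because dodecane is hard to remove.

T7 may not help every fungal enzyme, so compare pTrc for weak producers. For silent genes, assay lysates with a little FPP and magnesium. Keep the yeast for those that stay insoluble.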